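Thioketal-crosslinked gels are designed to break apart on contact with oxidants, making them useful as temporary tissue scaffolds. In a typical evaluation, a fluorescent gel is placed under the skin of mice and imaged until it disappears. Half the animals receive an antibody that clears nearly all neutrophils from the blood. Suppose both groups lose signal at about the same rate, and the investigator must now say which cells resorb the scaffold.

This result leaves the role of neutrophils unresolved. Some still reach implants during depletion, and a small, constantly renewed population may supply all the oxidant required.

Normalize fluorescence to an early baseline, recording half-life and any plateau. Count explant cells early and near the control half-life, including intracellular Ly6G staining. Divide depleted by control counts, treating even a few percent as potentially sufficient.

Two experiments carry most of the weight. First, disable the oxidative burst by using gp91phox-deficient mice, with controls matched for sex and background. Second, irradiate normal mice, transplant stem cells, and sample implants during any plateau and as breakdown begins. Include hydrolytically degrading oxidized alginate, which should be unaffected by irradiation.

If the scaffold persists without the burst, and breakdown after irradiation resumes as neutrophils arrive, the results support a key role for functional neutrophils. Macrophages remain possible contributors because both interventions affect them too. Separating the two requires neutrophil-restricted deletion or rescue with normal neutrophils. The approach rests on limited evidence from subcutaneous hyaluronic acid, so each new material needs these tests.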